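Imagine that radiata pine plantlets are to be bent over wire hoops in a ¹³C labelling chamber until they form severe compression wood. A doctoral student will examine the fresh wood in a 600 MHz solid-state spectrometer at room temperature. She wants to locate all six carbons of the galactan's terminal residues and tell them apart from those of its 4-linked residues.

INADEQUATE traces a sugar through bonded carbon pairs, so a full assignment needs recognisable signals along the whole residue. Here, only terminal C4 and C5 and two broad backbone signals can be made out.

Cross-polarisation proton-driven spin diffusion with 30 ms mixing instead connects one carbon to the others in its residue. A slice through C4, at 69.5 ppm for terminal or 78.5 ppm for 4-linked galactose, thus holds a galactose pattern G over a background B.

Write the compression-wood slice as S = aG + B. For opposite wood, recorded and processed identically, write R = bG + B/k. This step assumes that the backgrounds differ only in scale. Then S − kR = (a − kb)G.

Estimate k by matching cellulose C4 at 89 ppm. Since the tissues' other polymers do differ, vary k and require the entire pattern to stay in place.

The multiplier a − kb depends on the reference's own galactan and on cross polarisation's preference for rigid material. She should therefore measure both tissues and take only the shifts from the differences.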